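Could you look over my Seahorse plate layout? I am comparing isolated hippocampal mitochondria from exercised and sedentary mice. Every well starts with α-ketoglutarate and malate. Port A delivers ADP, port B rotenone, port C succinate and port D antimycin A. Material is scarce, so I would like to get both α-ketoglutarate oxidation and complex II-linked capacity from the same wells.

Give the complex II comparison its own wells, starting with 10 mM glutamate and 2 mM malate and no α-ketoglutarate. Keep your injections. In plates as in chambers, the starting substrates remain after rotenone. α-Ketoglutarate can depress brain succinate respiration by roughly 40% or more and obscure a modest group difference, probably by favouring inhibitory oxaloacetate, which glutamate clears. That size is uncertain for plates, so load each preparation in both backgrounds and calculate 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Judge the exercise effect from the glutamate wells.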